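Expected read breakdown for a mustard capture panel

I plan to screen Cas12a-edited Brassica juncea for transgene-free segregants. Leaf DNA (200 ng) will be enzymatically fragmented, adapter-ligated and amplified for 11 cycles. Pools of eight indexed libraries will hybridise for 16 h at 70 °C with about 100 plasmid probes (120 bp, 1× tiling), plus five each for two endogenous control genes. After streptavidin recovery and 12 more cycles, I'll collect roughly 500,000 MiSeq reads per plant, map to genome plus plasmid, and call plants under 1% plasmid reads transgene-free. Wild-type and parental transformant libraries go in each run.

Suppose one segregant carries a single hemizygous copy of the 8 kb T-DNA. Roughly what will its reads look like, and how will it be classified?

Capture read fractions depend on what competes for the probes. Brassica juncea is allotetraploid, so control probes may recover both subgenomes. The hemizygous T-DNA supplies about 67 probe targets per nucleus, against 20 for strictly single-locus controls or 40 with homoeologues. It should therefore contribute roughly 60–75% of on-target reads, or nearer half with extra paralogues. Polyploidy cannot plausibly dilute that to 1%.

Off-target background matters more with such a tiny panel. The insert is 8 kb in roughly 2 Gb of nuclear DNA, or four parts per million, so reaching 1% of all reads requires about 2,500-fold enrichment. A working stringent capture should give roughly 10,000- to 100,000-fold. A poor capture could fall short, but would show up as weak control-gene recovery and a low parental signal.

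The plant should therefore be classified correctly as transgene-positive. Rough expectations are 4–30% plasmid reads overall, or 20,000–150,000 reads, covering the T-DNA at several hundredfold or more before duplicate removal. The backbone should be essentially empty, with the remaining reads coming from control genes and genomic background. The plasmid share will be well above the 50% or less that its hemizygosity might suggest only when counted among on-target reads.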